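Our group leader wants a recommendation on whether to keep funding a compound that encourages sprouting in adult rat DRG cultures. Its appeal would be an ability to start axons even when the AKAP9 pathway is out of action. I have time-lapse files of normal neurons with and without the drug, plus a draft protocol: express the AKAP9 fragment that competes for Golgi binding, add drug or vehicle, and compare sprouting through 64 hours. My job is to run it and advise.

My recommendation depends on having neurons that are blocked yet healthy enough to respond, and the draft will not supply them. The fragment serves for readouts around 24–36 hours but undermines survival over longer recordings. A useful drug could look inert in dying cells. Equally, a drug that merely kept weak expressers alive could appear to bypass AKAP9.

I will therefore create the block with marked CRISPR knockout. When introduced at dissociation, it reduces AKAP9 by 48 hours and suppresses initiation through 64, which spans the assay.

1. I will nucleofect roughly a million cells per reaction, needing about one rat each, with membrane GFP and BFP-marked Cas9. Each plasmid goes in at 0.5–1 µg, with a 2 µg ceiling, and the medium is exchanged at two hours.
2. Reactions will carry either an AKAP9 guide or a non-targeting guide, and I will split each between drug and vehicle. Any apparent rescue gets repeated with an independent guide.
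3. At 48 hours I will stain parallel wells for AKAP9 and GM130, including drug-treated wells. Support for depletion rests on few cells, and leftover protein could imitate rescue. I will also compare GM130/γ-tubulin proximity ligation with controls fixed simultaneously.
4. Filming will run from hour 24 to hour 64, with one 20–50 ms exposure every 10–20 minutes.
5. Working blind, I will compute, per animal, neurons forming a sustained axon divided by viable neurons initially lacking one. Deaths and axons already present will be reported apart.

Before judging the compound, I need vehicle-treated knockouts to stay mostly axonless while surviving as well as controls. If the drug then restores initiation in depleted cultures, I will recommend continuing. That verdict would cover starting an axon without cellular AKAP9, and would leave elongation untested.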